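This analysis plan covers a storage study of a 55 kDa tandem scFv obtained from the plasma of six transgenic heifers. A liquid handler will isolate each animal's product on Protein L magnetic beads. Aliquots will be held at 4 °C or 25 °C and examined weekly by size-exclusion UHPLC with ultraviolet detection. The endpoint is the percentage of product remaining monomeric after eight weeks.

Deplete every eluate with Protein G beads, keep the supernatant, and establish what the monomer peak contains before storage begins. The product lacks an Fc and should stay in solution while bovine IgG binds.

Although binding tables suggest otherwise, Protein L can bring IgG along from bovine plasma, as well as albumin–product complexes and a kappa species near 50 kDa. Ultraviolet integration could score the first two as product oligomers and the third as monomer. Support comes from a single construct, so we will measure all three in our bead preparations.

1. We will precipitate plasma at 50% ammonium sulfate saturation and take up the pellets in PBS.
2. After Protein L capture and washing, we will elute with acid, neutralize and transfer into PBS at pH 7.2.
3. Having confirmed that the product does not bind Protein G, we will add those beads, apply the magnet and **retain the liquid**.
4. For each animal, ELISA concentrations multiplied by volumes will give IgG masses. Removal equals 1 − (IgG mass after / IgG mass before). Product recovery will be recorded alongside it.
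5. We will fractionate on Superdex 200 to separate monomer from dimer and aggregates.
6. About 500 ng of each fraction will go on silver-stained, nonreducing 8% gels, with reduced samples for comparison. A 50 kDa band that moves to about 25 kDa will be treated as light-chain dimer, while intact product should remain near 55 kDa. Blots will distinguish product from albumin, which migrates nearby when unreduced.
7. Only the least contaminated monomer fractions, without the dimer shoulder, will enter storage.

Each week we will report monomer area as a percentage of its starting value, with baseline contamination stated for each animal. Peak symmetry will not count as evidence of purity. Where kappa chains persist, we will flag the endpoint as including nonproduct protein, and any follow-up activity assay will include an antigen-negative control.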